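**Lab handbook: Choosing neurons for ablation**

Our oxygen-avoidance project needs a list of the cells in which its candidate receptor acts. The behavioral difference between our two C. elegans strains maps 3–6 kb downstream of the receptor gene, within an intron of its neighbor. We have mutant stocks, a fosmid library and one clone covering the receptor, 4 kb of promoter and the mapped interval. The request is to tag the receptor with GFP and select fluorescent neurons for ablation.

First find DNA that rescues oxygen avoidance. The clone in hand looks complete, but mapping reveals only differences between strains. Shared enhancers may lie much farther out, and a reporter lacking them could miss the relevant neurons.

1. Confirm the gene with independent alleles and complementation tests, so that failed rescue can be interpreted.
2. Start with overlapping fosmids extending roughly 25–40 kb on both sides of the gene. This choice matters most. The clones can recombine in arrays, supplying more than one insert holds. Include the entire neighbor, and keep the upstream flank long although the variant lies downstream.
3. Inject each fosmid at about 10 ng/µL with a fluorescent marker distinguishable from GFP. In parallel, inject each alone and a compact gene construct, to learn whether less DNA suffices.
4. Score at least three independent lines per mixture, with at least three assays each, because arrays vary. Include marker-only controls, because markers can alter behavior.
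5. Score oxygen avoidance separately from other defects. Rescue in one tissue does not establish correct expression elsewhere.
6. If only the combination rescues, trim each end to find what is required. The suggested distances come from one locus, were not shown to be minimal, and may not be needed on both sides. Extra DNA might supply enhancers or simply prevent silencing.
7. Test a version with the receptor disrupted, since other genes in the span could be responsible for rescue.
8. If nothing rescues, widen the span or use complex genomic carrier DNA before rejecting the gene. Elements may still be missing, or the array may be silenced.
9. Add GFP within the rescuing DNA, confirm that the tagged version still restores avoidance, and then list the fluorescent neurons. A reporter that fails this test cannot tell you where the receptor acts.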